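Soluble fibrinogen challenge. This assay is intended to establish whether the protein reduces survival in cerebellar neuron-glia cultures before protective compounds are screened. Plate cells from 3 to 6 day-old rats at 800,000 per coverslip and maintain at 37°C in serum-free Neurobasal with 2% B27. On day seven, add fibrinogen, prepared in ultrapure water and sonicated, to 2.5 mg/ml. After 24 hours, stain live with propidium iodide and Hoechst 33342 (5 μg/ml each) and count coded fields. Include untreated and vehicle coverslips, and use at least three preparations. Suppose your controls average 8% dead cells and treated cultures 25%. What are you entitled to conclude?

Your vehicle coverslips account for the water and handling, provided the volumes match, so the question is what else differs once fibrinogen is added.

One possibility is that thrombin from the cultures converts it to fibrin. Neural cells can express some prothrombin, and a little enzyme can do a lot in 24 hours. However, after a week without serum there is no substantial source of prothrombin or the factors that activate it. Appreciable conversion at 2.5 mg/ml should also produce strands or a gel that you would notice during live imaging. I think fibrin is an unlikely explanation, and would add hirudin only if you see such material.

The vehicle also doesn't match anything carried in the powder, such as salts or endotoxin. At this dose, each 1 EU/mg contributes roughly 0.25 ng/ml of endotoxin. A clean lot is unlikely to triple death in serum-free medium, whereas hundreds or thousands of EU/mg could. Nothing you describe points to that, but read the lot specification and match any substantial salt content in the vehicle.

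Finally, a percentage assumes that cells are retained similarly in both groups. For detachment alone to turn 8% into 25%, you would have to lose roughly three quarters of the live cells while keeping the dead ones. That would be obvious in your Hoechst totals, and staining live avoids the losses caused by fixation and washing.

You can conclude that this fibrinogen preparation, added in soluble form at 2.5 mg/ml, reduces survival over 24 hours. Death rises about threefold, or 17 percentage points, and viability falls from 92% to 75%. That is a reasonable basis for screening protective compounds, although it doesn't yet tell you which cells die or whether the injury is direct or mediated by glia.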